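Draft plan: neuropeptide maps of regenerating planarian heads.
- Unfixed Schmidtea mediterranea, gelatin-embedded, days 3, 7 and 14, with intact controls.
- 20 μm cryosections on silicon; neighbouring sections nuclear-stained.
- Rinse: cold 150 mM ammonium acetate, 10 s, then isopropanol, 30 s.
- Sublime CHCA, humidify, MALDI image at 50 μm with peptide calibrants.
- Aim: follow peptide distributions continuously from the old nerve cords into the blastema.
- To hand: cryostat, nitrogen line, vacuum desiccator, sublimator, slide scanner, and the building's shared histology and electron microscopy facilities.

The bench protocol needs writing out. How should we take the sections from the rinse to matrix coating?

The sections leave the rinse unfixed, soaked in isopropanol and attached to rigid silicon. The obvious next step is a nitrogen stream followed by the desiccator, which is quick and gives peptides little time to move. Ammonium acetate is volatile, so residual buffer is not a concern, and sublimation adds no liquid.

My concern is what evaporation does to this particular tissue. Planarian parenchyma is soft and watery, and an early blastema has little established matrix or muscle to support it. As solvent leaves, capillary forces shrink the section while the silicon holds its underside still. A 20 μm section can relieve that stress by cracking, plausibly where blastema meets older tissue or where tissue meets gelatin. Hairline cracks would hardly matter at 50 μm pixels, but a gap at the junction could look like an interruption in the very distribution being followed. The neighbouring stained section would not share the same cracks, so it could not correct the map.

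Isopropanol lowers surface tension but still leaves a meniscus, and vacuum does not remove that problem. Chemical fixation would strengthen the tissue at the cost of cross-linking the peptides. Freeze-drying would be awkward after an alcohol rinse. The electron microscopy facility, though, probably has a critical point dryer, which avoids the meniscus altogether. Isopropanol exchanges with liquid carbon dioxide, in which peptides are poorly soluble. The remaining risk is peptide loss during the extra time in alcohol.

I would write the protocol to transfer the wafers, still wet, into the dryer in cold anhydrous isopropanol, exchange promptly into liquid carbon dioxide, pass the critical point and vent slowly. They would then travel in the desiccator to CHCA sublimation and humidification. Before committing the time course, I would compare spare day-three sections dried this way and under nitrogen, examining the junction and its peptide signal. I would keep critical point drying unless nitrogen leaves the junction equally intact or proves necessary for usable signal.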